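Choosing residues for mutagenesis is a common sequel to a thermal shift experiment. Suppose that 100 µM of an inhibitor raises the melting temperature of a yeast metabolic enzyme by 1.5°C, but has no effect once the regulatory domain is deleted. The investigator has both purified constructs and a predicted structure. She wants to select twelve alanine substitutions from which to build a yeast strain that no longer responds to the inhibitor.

Weak, nonspecific contacts can move a melting temperature by a degree or two. Even a detergent may stabilize a protein only when one domain is present, so there may be no regulatory pocket to mutate.

Before choosing residues, melt each construct in replicate with vehicle, inhibitor, and 100 µM CHAPS detergent, keeping buffer and DMSO constant. Subtract the vehicle values and compare patterns. Experience with this control is mixed, and detergents destabilize some proteins, so establish the sign and magnitude for your enzyme.

Next, titrate the inhibitor by surface plasmon resonance up to about 200 µM, solubility permitting, alongside a known ligand. A single site should give a plateau no higher than the immobilized protein response multiplied by the inhibitor-to-protein molecular weight ratio. Check stoichiometry by calorimetry.

Design substitutions only when saturation, stoichiometry, and truncation agree. If the inhibitor resembles CHAPS and never saturates, postpone the mutants, because nothing yet supports a specific site in that range. The compound may nevertheless inhibit the enzyme.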